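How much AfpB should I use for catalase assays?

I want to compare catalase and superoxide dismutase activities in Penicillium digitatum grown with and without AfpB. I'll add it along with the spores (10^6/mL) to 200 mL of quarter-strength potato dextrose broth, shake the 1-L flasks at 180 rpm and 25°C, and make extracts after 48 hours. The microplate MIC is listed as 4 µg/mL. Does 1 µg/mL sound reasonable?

Best answer: Go much lower. Under those conditions, at least one strain makes no measurable mycelium at 0.25 µg/mL, just MIC/16. Even 0.03 µg/mL, around MIC/130, costs it about 95% of its biomass, leaving roughly 0.05 g fresh weight per flask. Your dose has to come from growth in your actual flasks, so weigh a trial harvest if your strain is a different one. Save 1 µg/mL for brief treatment of established mycelium, should you want the acute response. For these extracts, start at 0.03 µg/mL and pool flasks.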